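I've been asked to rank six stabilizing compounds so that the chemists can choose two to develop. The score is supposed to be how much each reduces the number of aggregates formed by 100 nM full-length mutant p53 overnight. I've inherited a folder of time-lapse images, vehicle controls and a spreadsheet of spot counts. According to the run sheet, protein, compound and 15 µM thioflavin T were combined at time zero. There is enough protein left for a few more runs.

Every score divides by the vehicle count, so I need that count to represent undisturbed aggregation. Here I doubt it does. ThT can hold back dilute p53 assembly at only 10 µM, and these wells contained a 150-fold excess. I could be ranking each compound's effect on an already inhibited reaction. I can't assume the dye's contribution cancels, and I have no correction factor.

I'll mark the spreadsheet provisional and plan a repeat around 1 µM, which shows separate aggregates without significantly changing their formation. First I'll grow vehicle samples with 0, 0.5, 1, 5, 10 and the inherited 15 µM ThT. At the finish I'll bring them all to 15 µM, so visibility is equal, and compare spot numbers, areas and intensities. The lowest level that I can follow live and that matches the no-dye sample goes into the new screen. If spots are dim, I'll average frames first.

Only then will I calculate 1 − (compound count/vehicle count) and send the chemists a ranking.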